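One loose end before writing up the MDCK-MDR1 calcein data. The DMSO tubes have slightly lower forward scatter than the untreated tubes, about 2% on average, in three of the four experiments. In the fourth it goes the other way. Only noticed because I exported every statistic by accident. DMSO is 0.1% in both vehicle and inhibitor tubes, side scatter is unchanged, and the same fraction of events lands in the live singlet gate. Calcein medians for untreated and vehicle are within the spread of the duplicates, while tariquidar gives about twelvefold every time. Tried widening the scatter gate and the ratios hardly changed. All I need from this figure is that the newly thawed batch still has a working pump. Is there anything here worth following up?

Nothing here needs following up. A 2% difference in forward scatter that reverses in one of four experiments is ordinary tube-to-tube variation, and exporting every statistic will nearly always turn up something like it.

You have already made the checks that matter. Vehicle doesn't alter calcein signal or the live fraction, the result survives a wider gate, and DMSO is matched in the tariquidar comparison, so even a real solvent effect would be controlled for.

A reproducible twelvefold increase with tariquidar shows that the thawed batch has a working pump. Plot the tariquidar to vehicle ratio with all four experiments as individual points, give the 0.1% DMSO and gating in the legend or methods, and write it up. The scatter difference needs no mention.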